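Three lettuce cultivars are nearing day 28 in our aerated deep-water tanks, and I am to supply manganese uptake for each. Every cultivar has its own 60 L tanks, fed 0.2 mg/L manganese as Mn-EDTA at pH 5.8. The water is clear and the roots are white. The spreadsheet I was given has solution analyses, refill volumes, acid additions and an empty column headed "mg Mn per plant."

I could fill that column by difference today, but the values might be twice the truth. Even tanks this clean can lose manganese that never appears in the lettuce, while the other nutrients balance. Some systems have no gap and others lose over half, for reasons still unknown, so I cannot borrow a correction factor.

The column needs harvest data. For each tank, I will split plants into roots, mature leaves and young leaves, dry and weigh the fractions, and send them for analysis. Sampling only young leaves would undercount. Uptake per plant is the sum of each fraction's dry mass × concentration, divided by the number of plants sampled.

As a check, I will add whole-tank uptake to the amount still dissolved and divide by all inputs, using analyzed feed concentrations. If other elements land between 90 and 110% and manganese is low, I will record an unaccounted share. Calling it root storage would be wrong, since the roots are already counted.

Until the lab replies, any figure from the water gets labeled "upper bound."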